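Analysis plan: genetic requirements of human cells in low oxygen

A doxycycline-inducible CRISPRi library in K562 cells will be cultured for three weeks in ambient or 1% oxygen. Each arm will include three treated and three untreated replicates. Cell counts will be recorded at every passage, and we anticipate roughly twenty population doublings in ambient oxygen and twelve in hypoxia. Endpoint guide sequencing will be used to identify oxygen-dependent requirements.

The arms share a harvest date but differ by about eight doublings. Because depletion can saturate, per-doubling scores could make ordinary essential genes appear hypoxia-specific.

We will therefore smooth ambient log2 fold changes against hypoxic ones, retaining linear scaling only for a straight relationship whose slope equals the recorded doubling ratio.

Failing that, each adequately covered guide will be assigned n = m + log2((x + 0.5)/b). Here m denotes population doublings, x treated counts per million, and b the arm's mean untreated counts per million. A single matrix spanning both arms' treated samples will be aligned using limma's normalizeBetweenArrays(N, method="cyclicloess"). Aligned values, n*, will be back-transformed as b × 2^(n* − m), rescaled to original library sizes and rounded.

These and the unaltered untreated counts will enter DESeq2 under ~ condition * exposure, with a thresholded interaction test. Exposure will be binary if the corrected slope approaches one, and doublings under induction if it retains the ratio.

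This unbenchmarked adjustment assumes that most similarly depleted guides behave alike across arms. We will check that ribosomal hits are rare and measure growth of individual knockdown lines.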